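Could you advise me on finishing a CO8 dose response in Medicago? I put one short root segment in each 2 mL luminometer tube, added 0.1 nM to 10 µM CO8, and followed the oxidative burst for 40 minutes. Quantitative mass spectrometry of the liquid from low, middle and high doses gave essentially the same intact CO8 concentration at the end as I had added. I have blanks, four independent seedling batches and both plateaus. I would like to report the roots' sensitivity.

Fit your existing responses against the concentrations you applied. Your measurements show that those concentrations held throughout the recording, including at the low end, where loss would be easiest to see.

Applied doses become unreliable when root chitinases deplete CO8 during exposure. Medicago roots can remove around half within 10 minutes, and the remedy then is 1 mM acetazolamide for 30 minutes beforehand and throughout the assay. However, the rate depends on tissue amount and volume, and in your tubes the loss is negligible. You have no reason to repeat the work with an inhibitor.

Choose one summary of the burst, such as integrated luminescence, and use it for every tube. Subtract each batch's blank, then fit response = bottom + (top − bottom)/(1 + (EC50/dose)^h), where h is the Hill slope. Fit the four batches separately and inspect the residuals. Average their log EC50 values, calculate a confidence interval, and convert back to concentration. State the tissue amount, volume and CO8 recovery alongside the result.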